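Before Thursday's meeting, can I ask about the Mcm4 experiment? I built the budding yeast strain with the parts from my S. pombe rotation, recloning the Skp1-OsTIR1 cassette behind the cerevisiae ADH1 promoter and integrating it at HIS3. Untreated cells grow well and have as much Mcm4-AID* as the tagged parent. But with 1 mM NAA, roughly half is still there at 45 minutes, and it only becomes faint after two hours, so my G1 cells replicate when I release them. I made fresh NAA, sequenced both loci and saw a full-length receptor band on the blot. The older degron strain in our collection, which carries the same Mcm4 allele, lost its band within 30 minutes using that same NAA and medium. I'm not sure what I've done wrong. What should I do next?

My best bet is the Skp1 fusion. It helps in pombe, but in budding yeast it tends to preserve the untreated level while slowing degradation, so a nuclear protein can linger for two hours even with a correctly built strain. The reason is unclear, and fusion designs may differ. Weaker receptor expression comes second.

Check the older strain's cassette and promoter, then swap yours for plain OsTIR1, keeping ADH1 and HIS3. Compare all three strains in G1 at 0, 15, 30 and 60 minutes of NAA. Include the untreated tagged parent, since plain OsTIR1 can remove some Mcm4 without auxin. Restored speed implicates the fusion. If it stays slow, compare receptor levels and try GAL1-OsTIR1, grown in raffinose and induced with galactose an hour before NAA.

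For Thursday, use the older strain. Hold it in alpha factor with NAA for an hour, confirm Mcm4 is gone, and release into NAA, checking DNA content by flow cytometry.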